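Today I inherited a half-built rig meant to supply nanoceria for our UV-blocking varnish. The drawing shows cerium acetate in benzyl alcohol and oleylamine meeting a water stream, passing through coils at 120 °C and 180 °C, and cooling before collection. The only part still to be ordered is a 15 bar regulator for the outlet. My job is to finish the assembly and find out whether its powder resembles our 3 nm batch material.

That regulator is presumably there to keep the water liquid, and I doubt I want that. Unaccompanied precursor plugs a heated channel, and the likely reason water helps is that it turns to steam and propels the reacting droplets. Adding pressure or cutting back the water might throw away the benefit. Pressurized running has not been characterized, so I cannot say it would fail, but the open design comes first.

The order can wait, then. I need three 3 m lengths of 1 mm bore fluoropolymer, one per bath and one to cool. The tee stays at room temperature and receives 1.5 mL/min of water and 2 mL/min of 0.05 M precursor. Because the outlet may spit, it gets tied into a vented bottle behind a shield in the hood. Bubbling in the coils is intended.

Once I have rinsed the settled solid with ethanol and cyclohexane, I will compare diffraction widths and electron micrographs with the batch material. I anticipate separate, similarly shaped single crystals nearer 6 nm, and the varnish formulators should hear that now.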